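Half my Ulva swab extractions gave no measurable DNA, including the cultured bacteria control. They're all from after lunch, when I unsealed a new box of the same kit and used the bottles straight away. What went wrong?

Most likely the ethanol was never added to the new wash buffer. Many kits ship their washes as concentrates, and without ethanol they strip DNA off the column. Your cultured control failing too points to the reagents rather than the Ulva.

Check the labels for an instruction to add alcohol, including both washes if there are two, and the binding buffer, which sometimes needs isopropanol. Washes usually take 96 to 100% ethanol, not denatured. Since you've used some concentrate, the printed volume will now be too much, so measure what remains and scale it down, or make up an unopened bottle. Tick and date the lid.

Before risking more swabs, extract a cultured control and a blank with the corrected buffers. If the bottles were actually ready to use, look for precipitate in the lysis or binding buffer and redissolve it as the manual directs, then check whether any enzyme needed reconstituting. If the control still fails, compare with leftovers from the old box and send the supplier the lot number.

The lost DNA probably went into the wash flow-through, so if you kept that, you may be able to rebind it to a fresh column. Otherwise, use spare swabs or leftover lysate, or resample. I wouldn't sequence the failed eluates, but the morning's extractions should be fine.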